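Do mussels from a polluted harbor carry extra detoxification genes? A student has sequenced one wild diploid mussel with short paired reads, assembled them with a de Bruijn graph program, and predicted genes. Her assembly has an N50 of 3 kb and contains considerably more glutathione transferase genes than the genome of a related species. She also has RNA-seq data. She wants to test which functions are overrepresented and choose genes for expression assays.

**Question 1. Why is it too early to test her gene counts?**

Wild mussels are often highly heterozygous. At about 1% or more, a shattered assembly can gain roughly half its proper length in redundant fragments, probably separated alleles, while losing real sequence. Those fragments can pass for extra genes. Discarding short contigs restores nothing, and low BUSCO duplication is no reassurance, because broken copies may be scored as fragmented or missing.

**Question 2. How does she obtain an assembly worth counting from?**

She estimates haploid size and heterozygosity from raw-read k-mers, then reassembles with several settings, including neighboring values, since one small change can cause failure. Totals that fall sharply between 200 bp and 1 kb cutoffs are suspect.

Most importantly, she maps the reads to each assembly, removes duplicates, calls variants, and divides SNPs by sequence length. Excess length with too few SNPs indicates expansion, since each read finds its own allele. She keeps a contiguous assembly matching both k-mer estimates.

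She also counts predictions without transcript or protein support, which multiply in shattered assemblies. Given a trusted assembly of her species, she aligns to it and calculates the expanded fraction as [A − R(1 − m)]/A, with A her assembly's length, R the reference length, and m the fraction of reference missing.

**Question 3. What would make the extra transferases believable?**

They must survive local checks, because gains and losses can cancel overall. She matches their regions to her best assembly at 98% identity, counting each reference base once, and at about 80% to find collapsed paralogs. Longer regions with reduced depth and heterozygosity suggest expansion, and the reverse suggests collapse. Reduced depth with raised heterozygosity may mean both and calls for inspecting repeats.

Lastly, she tests functional enrichment between her own assemblies, using a common 1 kb cutoff and false-discovery correction. Anything significant is technical. Evidence for the size of these effects is narrow, so her own comparisons must establish it for mussels.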